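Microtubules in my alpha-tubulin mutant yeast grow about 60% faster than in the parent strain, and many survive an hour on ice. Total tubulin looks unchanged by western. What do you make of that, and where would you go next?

My best bet is that the mutation stabilizes the lattice, through stronger contacts between dimers or a weaker conformational response to GTP hydrolysis. Slower subunit loss could explain both faster growth and cold survival. Altered regulation by Stu2, Bim1 or Kip3 comes next. More available tubulin is less likely, although a western doesn't measure the assembly-competent pool.

I'd proceed in this order:

1. Confirm the phenotype in independent isolates with matched fluorescent tags, and check whether wild-type Tub1 or Tub3 is also present.
2. Extract shrinkage rates and catastrophe and rescue frequencies from your movies. Slower shrinkage and fewer catastrophes would support stabilization, as would resistance on plates containing 5 to 30 µg/mL benomyl.
3. Map the residue onto a microtubule structure. An interface or a position near the exchangeable nucleotide suggests an intrinsic effect, while the outer surface suggests a binding partner.
4. Purify both tubulins and measure seeded growth at four or five concentrations, followed by cooling. This is the decisive test. Your mutant may nucleate in solution at concentrations that suit wild type, so extend its series well below that range. Compare fitted slopes even if the ranges don't overlap. A steeper slope indicates a higher apparent on-rate constant, whereas a parallel upward shift suggests slower dissociation. If no concentration works, a 1:1 blend with wild type may, though its rates describe only the blend. Compare it with wild type at matched totals, checking that the wild-type half alone can't grow.

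If the purified proteins behave alike, measure regulator levels at plus ends and test the mutation with Kip3 deleted or Stu2 depleted. For cold assays, fix cells while still cold, because microtubules can regrow during mounting.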